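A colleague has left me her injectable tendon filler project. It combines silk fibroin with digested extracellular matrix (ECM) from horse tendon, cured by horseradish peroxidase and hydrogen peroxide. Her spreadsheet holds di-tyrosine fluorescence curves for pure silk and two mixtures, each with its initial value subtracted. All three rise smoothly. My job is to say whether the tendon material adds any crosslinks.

Smooth curves do not tell me that the background stayed put. Reacting ECM can lose fluorescence over the first ten minutes or so, especially with more peroxide, while silk's rise covers the loss. An initial value cannot capture that, and neither would a well without peroxide.

So I will repeat her run, adding tendon ECM by itself at both concentrations with the full enzyme and peroxide doses. Enzyme-free wells will track drift. I want readings on either side of addition, then no more than five minutes apart.

The low point of each averaged ECM trace sets tmin. From there, the ECM gain is F(t) − F(tmin), and I will log the loss, F(0) − F(tmin), separately. Silk and mixtures keep their starting zero.

Next I will overlay each mixture on the silk gain plus the ECM gain. A surplus might reflect extra bonds or a shallower dip, and fluorescence cannot tell me which. If adding the loss to a mixture's plateau changes my answer, I will call it unresolved.

The dip is known from just one ECM source. Should tendon show none, her subtraction stands.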